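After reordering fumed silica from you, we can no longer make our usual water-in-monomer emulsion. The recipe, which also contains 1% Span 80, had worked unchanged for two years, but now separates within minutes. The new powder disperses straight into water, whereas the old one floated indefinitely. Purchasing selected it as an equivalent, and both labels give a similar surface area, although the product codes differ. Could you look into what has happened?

It looks as though hydrophilic silica has replaced your hydrophobic grade. Surface-treated silica floats and favours water-in-monomer emulsions. Untreated silica wets immediately, favours the opposite type and can also adsorb your Span 80. Surface area doesn't distinguish them.

Please check both codes against their data sheets for surface treatment and carbon content, then reorder the original or one matching in both respects. If any old powder remains, a small side-by-side batch should confirm the cause.

To keep working meanwhile, try omitting the silica and raising Span 80 to 10 to 20% of the monomer phase, although any resulting foam will probably have smaller, more open pores. Ask purchasing to mark the original code as not for substitution.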